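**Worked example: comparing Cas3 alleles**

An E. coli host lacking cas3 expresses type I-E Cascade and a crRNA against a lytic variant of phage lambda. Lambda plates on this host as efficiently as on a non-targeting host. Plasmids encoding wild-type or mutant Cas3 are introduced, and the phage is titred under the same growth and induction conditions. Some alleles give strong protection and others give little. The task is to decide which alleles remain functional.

The informative detail is that the starting host is fully sensitive, although it already contains Cascade and the targeting crRNA. Target binding alone therefore does not reduce plaque numbers here, and protection gained on adding Cas3 can be assigned to Cas3.

This cannot be taken for granted in every system. Type I-F1 Cascade can suppress M13 with no Cas2/3 present, making active and inactive enzymes look alike. That circumstance calls for transformation with a multicopy target plasmid, judged against the partial effect of Cascade alone. The lambda experiment has no such background protection, so there is no reason to replace it.

Analyse the titres in the normal way. For each allele, divide plaque-forming units per millilitre on the targeting strain by those on the non-targeting strain to obtain the efficiency of plating. Compare these values across independent cultures. Alleles resembling wild type support interference, those resembling the starting host have no detectable function in this assay, and reproducibly intermediate values indicate partial function. These conclusions apply to the phage, spacer and expression level tested.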